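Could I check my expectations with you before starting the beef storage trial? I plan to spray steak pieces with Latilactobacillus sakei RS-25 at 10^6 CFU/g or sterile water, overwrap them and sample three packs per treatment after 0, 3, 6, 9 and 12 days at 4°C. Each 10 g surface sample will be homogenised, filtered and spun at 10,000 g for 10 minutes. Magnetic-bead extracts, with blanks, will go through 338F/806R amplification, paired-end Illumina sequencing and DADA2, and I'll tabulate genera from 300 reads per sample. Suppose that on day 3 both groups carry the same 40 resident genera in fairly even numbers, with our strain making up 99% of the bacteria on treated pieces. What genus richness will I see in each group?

You'll see about 40 genera in the controls and only about four on the treated pieces, even though all 40 residents are present in both.

The question is whether 300 reads is enough, so let me work through each group. In the controls, 40 fairly even genera get about 7.5 reads each. The chance of missing any particular one is roughly 1 in 2,000, so you should recover all or nearly all of them.

On treated meat, your strain takes about 297 of the 300 reads. That leaves about three for all the residents together, and those will usually belong to different genera. Add Latilactobacillus and you have about four, with most packs falling somewhere between two and seven. That assumes you subsample to 300 after denoising a deeper run. If DADA2 only receives 300 reads per sample, its default handling of singletons could leave you with just Latilactobacillus.

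Does using the same depth in both groups make the comparison fair? It doesn't here, because the inoculum uses up reads in only one group. You would be sampling the residents a hundred times less deeply on treated pieces, and it would look as though RS-25 had eliminated about 90% of the genera. Three packs per treatment would simply reproduce that false impression.

To get the same 300 resident reads from treated meat, you need roughly 30,000 usable reads per sample, which is routine on Illumina. I'd aim for 50,000 or more, remove the inoculant's sequence variants, and then compare richness at an equal number of resident reads. I'd also add total 16S qPCR or suitable plate counts, because a smaller share of the reads can't tell you whether the residents have actually declined per gram of beef.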